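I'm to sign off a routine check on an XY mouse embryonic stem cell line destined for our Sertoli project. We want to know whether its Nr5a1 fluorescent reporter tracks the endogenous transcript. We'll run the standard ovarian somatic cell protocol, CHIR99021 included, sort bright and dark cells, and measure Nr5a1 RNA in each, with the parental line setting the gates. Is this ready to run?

An ovarian recipe in a testis project catches my eye. Early inducing signals may colour later fate, which is possibly why XY cells are feminized after CHIR99021. To obtain Sertoli-like cells, I would add 20 μM IWR1 on day 4 while keeping 20 ng/mL BMP4 and 2 ng/mL FGF9.

But that bias only spoils an answer that depends on which sex the supporting cells adopt. Mine will very likely be Foxl2-high and ovarian, and they will still express Nr5a1. A working reporter should enrich that transcript in the bright fraction either way, and this is all we're asking. I'll approve the plan as written, with no IWR1, and compare Nr5a1 RNA between the two fractions.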